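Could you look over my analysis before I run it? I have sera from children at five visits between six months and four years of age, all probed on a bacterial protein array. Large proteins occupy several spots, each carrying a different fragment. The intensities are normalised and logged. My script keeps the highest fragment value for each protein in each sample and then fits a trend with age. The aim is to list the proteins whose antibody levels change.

Your script could miss changing proteins whenever one fragment is already at its plateau by the first visit. Checking for switches in the top fragment would not expose this.

First, calculate Pearson correlations across visits for each protein's fragment pairs within each child, and average over pairs and children.

Next, plot fragments against age, prioritising reactive proteins that correlate as poorly as unreactive ones. This masking may be uncommon, so confirm it.

Where a flat leader conceals movement, fit your trend to the mean log signal of all fragments, leader included.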